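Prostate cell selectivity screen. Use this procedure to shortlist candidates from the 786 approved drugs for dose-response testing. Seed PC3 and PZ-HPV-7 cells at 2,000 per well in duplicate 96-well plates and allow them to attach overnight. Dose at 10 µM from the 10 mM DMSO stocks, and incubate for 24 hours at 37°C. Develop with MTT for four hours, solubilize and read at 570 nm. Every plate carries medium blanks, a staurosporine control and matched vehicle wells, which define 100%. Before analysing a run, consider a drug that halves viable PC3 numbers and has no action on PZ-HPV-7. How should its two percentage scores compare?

The drug should score about 50% in PC3 and about 100% in PZ-HPV-7. Blank-subtracted MTT absorbance is roughly proportional to viable cell number, and each line is scored against its own vehicle wells, so differences in baseline growth and metabolism divide out.

Could the solvent distort that baseline? Diluting 10 mM stock to 10 µM leaves 0.1% DMSO, which is generally well tolerated for 24 hours. The vehicle wells contain the same amount, so any small effect is already included in the 100% value. Shortlist a drug showing this roughly twofold difference in both duplicates for dose-response testing.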